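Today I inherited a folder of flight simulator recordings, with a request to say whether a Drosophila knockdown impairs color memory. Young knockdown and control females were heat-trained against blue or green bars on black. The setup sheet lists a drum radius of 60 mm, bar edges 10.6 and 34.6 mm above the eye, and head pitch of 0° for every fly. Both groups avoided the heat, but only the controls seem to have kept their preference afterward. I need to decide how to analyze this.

Before I attribute weak memory to a genotype, I want to know where the bars fell on the eye. On black, patterns at or below the eye's equator can produce almost no memory despite good heat avoidance. Raised patterns can also fail if the head is pitched upward.

Here, arctan(10.6/60) is about 10° and arctan(34.6/60) is about 30°. The bars were centered at +20°, and there is no head pitch to subtract. That is already the recommended starting position for color, which fits with the controls remembering. I have no reason to move anything or repeat the recordings.

I will do the ordinary analysis. For each fly, I will compute the heat-off preference as (safe time − punished time)/total time. I will check pretraining preferences and that the punished colors were balanced, then compare the genotypes directly, with flies as the replicates. If the knockdown scores reliably lower, I will report impaired performance in color memory, with the usual check of color vision before claiming a defect specific to memory.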